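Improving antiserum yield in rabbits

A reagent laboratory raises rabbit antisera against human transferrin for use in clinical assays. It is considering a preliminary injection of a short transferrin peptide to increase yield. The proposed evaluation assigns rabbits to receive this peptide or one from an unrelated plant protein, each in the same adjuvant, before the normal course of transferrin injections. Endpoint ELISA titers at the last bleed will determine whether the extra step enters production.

This evaluation needs a group primed with adjuvant alone. An unrelated peptide can reduce the response to a later protein by something like threefold, so a useless priming step can outperform its control. Neither lack of homology nor lack of immunogenicity after priming excludes this. The evidence is narrow and comes from mice, and whether rabbits behave similarly must be checked directly.

1. Assign animals concurrently to transferrin peptide in adjuvant, plant peptide in adjuvant, and adjuvant alone. Add a buffer group to measure the adjuvant's contribution and, where practical, a second unrelated peptide. Keep all transferrin injections identical.

2. Set the group size near 16s²/d² for 80% power. Here s is the standard deviation of log10 titers and d is the log difference sought. Increase the number to allow for multiple comparisons.

3. Denote the mean log titers of the first three groups by T, C and A. The originally proposed comparison has two components: T − C = (T − A) + (A − C). The first is enhancement by the test peptide, and the second is suppression by the control. Estimate all three differences by ANOVA with Tukey intervals, and convert each to a ratio as 10^difference.

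4. Accept enhancement only if T exceeds both A and C. When T is close to A and C is lower, the control has suppressed the response and there is no demonstrated gain in yield. Wide intervals justify neither conclusion. No fixed correction can replace a missing A.

5. At the final sampling, assay responses to the plant peptide itself, since these may emerge late. Compare transferrin-specific cytokine responses in that group with those of the adjuvant-only animals.

6. Test sera against individual transferrin peptides as well as the intact protein. Priming may increase recognition of the priming region without raising the overall titer.

Questions of mechanism should wait until it is clear which group departed from the baseline.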